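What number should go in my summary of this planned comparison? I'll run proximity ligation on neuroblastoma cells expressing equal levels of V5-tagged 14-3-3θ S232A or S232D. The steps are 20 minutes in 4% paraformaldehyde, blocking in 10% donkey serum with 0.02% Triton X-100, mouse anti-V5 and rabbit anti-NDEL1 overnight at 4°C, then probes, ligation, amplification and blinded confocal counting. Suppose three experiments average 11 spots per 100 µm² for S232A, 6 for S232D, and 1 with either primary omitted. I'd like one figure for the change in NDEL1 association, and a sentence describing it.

Proximity ligation produces a spot when the two antibody targets lie within roughly 40 nm, so spot density above background is a relative measure of association. Subtracting your background of 1 leaves 10 spots per 100 µm² for S232A and 5 for S232D.

Omitting a primary doesn't test whether the NDEL1 antibody recognises something else. To create this difference, however, that other protein would have to sit beside tagged 14-3-3θ, supply much of the signal and differ between the mutants. NDEL1 is an established 14-3-3 partner, and nothing here suggests such a substitute. With equal bait expression and the same antibody, any constant off-target signal would make the reduction look smaller.

The figure to report is a reduction of about 50%. Your sentence could read: “Association of NDEL1 with 14-3-3θ, measured by background-corrected proximity ligation, was approximately 50% lower for S232D than for S232A (5 versus 10 spots per 100 µm², mean of three experiments).”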